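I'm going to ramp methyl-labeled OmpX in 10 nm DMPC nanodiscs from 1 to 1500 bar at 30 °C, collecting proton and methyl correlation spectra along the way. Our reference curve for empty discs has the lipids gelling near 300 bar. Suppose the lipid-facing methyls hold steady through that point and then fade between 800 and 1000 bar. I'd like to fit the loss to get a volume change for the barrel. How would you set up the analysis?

A direct fit could credit the barrel with a transition that belongs to the lipids. OmpX raises the gelation pressure of these discs by about 600 bar, putting your midpoint near 900 bar, and its lipid-facing methyls lose intensity as gelation proceeds.

First plot the loaded sample's acyl-chain proton intensity every 100 bar, allowing 15 minutes per step. The inflection of the sigmoidal drop is your gelation midpoint. Then overlay the methyl intensities. If they fall across that same interval, report the loss as accompanying lipid gelation, and do not assign its fitted volume to the barrel.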